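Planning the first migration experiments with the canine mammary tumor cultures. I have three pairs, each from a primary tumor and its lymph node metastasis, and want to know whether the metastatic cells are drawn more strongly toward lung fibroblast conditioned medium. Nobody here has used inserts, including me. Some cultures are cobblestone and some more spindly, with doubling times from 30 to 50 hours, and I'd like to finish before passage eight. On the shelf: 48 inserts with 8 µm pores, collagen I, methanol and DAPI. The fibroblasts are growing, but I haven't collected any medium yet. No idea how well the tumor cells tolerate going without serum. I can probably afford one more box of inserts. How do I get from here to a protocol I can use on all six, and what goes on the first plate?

Start with a 16-insert pilot to find one timepoint that suits both morphologies, and order the second box.

First, rinse nearly confluent fibroblasts and condition medium containing 0.5% serum for 24 to 48 hours. Spin, filter, pool and freeze about 50 mL in aliquots, alongside identical medium incubated without cells. Meanwhile, freeze early tumor stocks and check that all six tolerate 24 hours in 0.5% serum. If not, use 1% throughout.

On the first plate, test one cobblestone and one spindly culture against control medium, conditioned medium and 10% serum, at 8 and 20 hours. Assuming 24-well inserts, coat both faces with 10 µg/mL collagen and seed 20,000 cells in 200 µL control medium over 600 µL, avoiding bubbles. Cobblestone cells may hold each other on top when crowded and look less motile. To check, seed four more inserts at 200,000, testing both cultures against control and conditioned medium at 8 hours. Inspect the tops for clumps, then swab, fix in methanol for 10 minutes, stain with DAPI and count five set fields.

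Choose the earliest time giving countable, uncrowded nuclei in both at 20,000, which limits the influence of growth and clumping. If even serum draws few cells, count the whole membrane before adding cells or time. If only serum works, try more concentrated conditioned medium.

Then run all six at the sparse density against control and conditioned medium, in duplicate on three days, keeping pairs together at matched passage. That takes 72 inserts, leaving eight for troubleshooting. Compare each culture's response over its own baseline within pairs, so faster movement isn't mistaken for stronger attraction.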